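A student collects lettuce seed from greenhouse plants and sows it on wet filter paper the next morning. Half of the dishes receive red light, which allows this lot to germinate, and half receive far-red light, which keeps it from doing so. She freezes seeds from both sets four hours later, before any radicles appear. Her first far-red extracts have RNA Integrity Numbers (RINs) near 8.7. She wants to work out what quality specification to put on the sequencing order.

Marking the germinable group down to 6.7 would charge it for storage it never had. The forecast follows from seed history: expected RIN equals control RIN minus a storage allowance. After months of warm, dry afterripening, that allowance can be about two units, persists into early imbibition and is confounded with dormancy status. These seeds were sown the day after collection, so the allowance is zero, and the starting forecast for both groups is 8.7 − 0 = 8.7. She should specify the customary minimum of 7 and measure each extract as usual.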